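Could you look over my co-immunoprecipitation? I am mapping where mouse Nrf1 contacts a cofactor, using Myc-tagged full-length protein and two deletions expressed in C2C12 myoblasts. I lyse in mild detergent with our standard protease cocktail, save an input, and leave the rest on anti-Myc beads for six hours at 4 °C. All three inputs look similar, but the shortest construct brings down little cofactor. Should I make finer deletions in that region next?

Your cofactor band reflects both binding and how much bait survives six hours in lysate. Truncations can be selectively degraded after the input is taken, and standard cocktails inhibit the proteasome poorly. Before cloning, repeat with fresh 20 µg/mL MG-132 plus cocktail in every lysate and binding buffer. This precaution rests on little evidence, so run a parallel DMSO set. Blot whole reactions, including beads, before and after binding. Once final/starting signal is near one for baits and cofactor, compare bound/input cofactor, minus the no-bait ratio, at similar bait recovery.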